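In human monocyte-derived dendritic cells, chloroquine can lower surface MHC-I while T cell responses to added minimal peptide stay normal. Anyone relying on that control alone misses the loss and may credit all of a drop in cross-presentation to blocked endosomal processing. The evidence is thin, covering HLA-A2 after three hours at 25 µM.

Whether the loss weakens presentation isn't established. Abundant peptide may saturate T cells and hide a shortage that matters for scarce processed antigen. Alternatively, the loss may be too small to matter, with chloroquine acting mainly on processing, since it does slow degradation of internalized cargo. Either way, a normal response to abundant peptide cannot prove that MHC-I is unchanged.

Other cells and exposures may behave differently, but staining is cheap, so include it whenever an inhibitor supports a claim about the presentation route. Compare drug with vehicle for the restricting allele and viability, matching the assay's dose, duration and activation state. If MHC-I falls, first try repeating the peptide control at a subsaturating dose matched to the antigen response.

Activation can also change the answer. In these cells, presentation of a DC-SIGN-targeted antigen can be sensitive to proteasome and cathepsin S inhibitors when LPS accompanies it, yet insensitive without LPS. Export to the cytosol is a possible explanation, though LPS might instead make proteasome activity or new MHC-I limiting. The shift shouldn't be assumed for other antigens or receptors, so test the state you intend to describe.

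To cover both states, run the panel with and without 100 ng/ml LPS added with the antigen. This doubles the wells but can reveal dependence that immature cells alone would miss. Give 0.25 µM epoxomicin, 10 µM MG132 or 5 µM cathepsin S inhibitor 30 minutes before and throughout a three-hour pulse. Over three hours at these doses, each spares HLA-A2 in these cells. Wash before adding T cells, then measure both CD107a/b after 45 minutes of coculture and interferon-γ after 16 hours. The short assay can show cathepsin S inhibition more strongly, yet miss enhancement by LPS that the long one detects.

High-dose peptide remains a valid control for T cell recognition, and chloroquine needs no MHC-I control when the readout is cargo degradation. If a drug preserves MHC-I, viability and peptide responses, it is reasonable to read inhibition as an effect on processing. If MHC-I falls but the subsaturating peptide response holds, favor processing and confirm it independently. If both fall, report the response as drug-sensitive and do not assign a route from that drug alone.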